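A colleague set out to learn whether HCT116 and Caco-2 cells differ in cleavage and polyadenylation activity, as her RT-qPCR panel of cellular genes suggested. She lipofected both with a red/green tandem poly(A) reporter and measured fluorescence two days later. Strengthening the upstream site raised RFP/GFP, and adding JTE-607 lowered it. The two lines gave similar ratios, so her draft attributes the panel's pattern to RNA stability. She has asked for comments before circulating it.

Two days after lipofection, her signal came almost entirely from unintegrated plasmid. In that state a reporter can read alike in lines that process their own genes differently. Her site-strength and drug controls show that the assay works within a line, but both can pass while a difference between lines stays hidden. The stability explanation is therefore premature.

She should repeat the measurement with the same reporter inserted into the genome by piggyBac. The version with a weak upstream site and a strong downstream site will best preserve measurable GFP. It needs a doxycycline-inducible promoter, flanking piggyBac repeats, rtTA and a selectable marker, as does a companion construct with the upstream site deleted.

Each construct goes into each line with transposase in three separate transfections, kept as polyclonal pools to even out position effects. About two weeks of selection and passaging should follow. Alongside, she should carry an unselected dish without transposase and wait until inducing it gives no fluorescence.

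Once a pilot spanning 24–72 hours shows that the ratio settles, she can induce all pools together and collect flow data at around 48 hours. Each pool provides one replicate: its median log2(RFP/GFP) in red cells, minus the deletion construct's value in the same line. This subtraction corrects for translation, and a larger remainder indicates more upstream cleavage.

Support for this approach comes from few lines and reporters, so she should see whether the ranking matches her gene panel, adding intronic sites to it. She could also test 0.1–10 µM JTE-607, expecting a sharper decline in the more active line. I would not accept matched plasmid expression as a shortcut, because it is unknown whether copy number, chromatin or elongation causes the masking.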